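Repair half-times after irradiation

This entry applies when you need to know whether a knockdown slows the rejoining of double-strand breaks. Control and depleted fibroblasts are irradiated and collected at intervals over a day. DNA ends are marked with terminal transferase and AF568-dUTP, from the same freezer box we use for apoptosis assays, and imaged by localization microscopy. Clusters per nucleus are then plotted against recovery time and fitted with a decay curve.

Label every time point with 50 µM dye-dUTP and only 10 µM total natural dNTPs for 12 hours at 37 °C. The hour-long, dNTP-rich apoptosis recipe loses signals, probably because natural nucleotides are added faster and form dye-free tails. An invisible break looks the same as a repaired one.

1. Pre-extract, fix and wash to clear soluble material.
2. Apply about 100 µL of the nucleotides in reaction buffer, with about 4 µL of kit transferase. Incubate in a dark, humid chamber to prevent bleaching and drying.
3. Wash in PBS three times to remove free dye, then block for 30 minutes before antibodies.
4. Before the full series, titrate dNTPs and duration at one radiation dose, because these conditions have only qualitative support. Work where background-subtracted counts flatten and enzyme-free controls remain low.
5. Verify that damage increases chance-corrected overlap with Ku, since other 3′ ends also label.
6. Include unirradiated cells for the baseline, and describe the fit as loss of detected clusters, because absolute efficiency is unknown.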